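Dear colleague,

Weighing aphids is supposed to reveal how a plant virus affects the insects on its host. On normal plants, infection can stunt them by discouraging feeding. On plants lacking RNA silencing, they feed but are stunted anyway, apparently poisoned, perhaps because a viral protein is free to act on something else. What I take from this is that an intervention can exchange one mechanism for another without the final measurement telling you. That brings me to your proposal.

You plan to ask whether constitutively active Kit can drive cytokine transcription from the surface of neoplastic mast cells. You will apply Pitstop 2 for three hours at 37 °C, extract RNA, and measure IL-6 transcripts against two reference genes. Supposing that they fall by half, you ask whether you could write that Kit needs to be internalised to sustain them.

Your transcripts, like the aphids' weights, cannot say what replaced the process you removed. Clathrin uptake is your feeding deterrence, and raft uptake probably steps in as toxicity seems to. The likeness is only one of logic, and you need a further fact about Kit: the replacement appears to accelerate its breakdown. You could be describing a shortage of receptor as a requirement for internalisation.

So you could not write that yet. Blocking clathrin alone can leave mature Kit depleted within three hours, though other laboratories' experience varies and you must see for yourself. Give 50 µM Pitstop 2 together with 1 µg/mL filipin to close the raft route too. Keep vehicle and single-drug arms, since disturbing cholesterol might itself alter IL-6. For each arm, stain Kit and blot its mature 160 kDa form, and read the RNA as evidence about location only when the receptor is both at the surface and undiminished.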